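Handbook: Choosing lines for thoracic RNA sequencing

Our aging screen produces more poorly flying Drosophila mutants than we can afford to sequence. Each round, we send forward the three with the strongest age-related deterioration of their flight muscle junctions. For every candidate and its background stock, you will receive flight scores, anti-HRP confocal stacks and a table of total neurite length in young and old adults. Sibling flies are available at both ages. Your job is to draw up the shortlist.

Anti-HRP outlines a neuron whether or not its synapses are intact, and deteriorating arbors in poor fliers often lengthen or stay level. A shortlist based on shrinkage could therefore discard the best candidates.

1. Stain young and old siblings for HRP, Synapsin and dPak, because retention of these presynaptic and postsynaptic markers tracks decline more consistently than length.
2. Keep the fiber, region and stack depth constant, so that sampled volumes match.
3. Outline boutons with the marker channels hidden, so that empty boutons are counted.
4. Compute 100 × positive boutons / all boutons for each marker. Hold thresholds at values set from young controls to keep scores comparable.
5. Rank lines by how far their marker loss exceeds that of their own background, using the genotype-by-age interaction and its uncertainty. Backgrounds can change with age too.
6. List length and flight beside each rank, but never drop a line because its arbor grew.

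This guidance rests on small samples, so repeat close calls in a fresh cohort before paying for libraries.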